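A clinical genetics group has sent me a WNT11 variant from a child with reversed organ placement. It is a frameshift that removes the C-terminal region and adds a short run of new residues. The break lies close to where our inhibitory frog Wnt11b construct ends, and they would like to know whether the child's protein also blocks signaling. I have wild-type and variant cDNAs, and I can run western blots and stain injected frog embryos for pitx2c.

The break is only close to the frog endpoint, and it is in a human protein with a foreign tail. That resemblance predicts little. Cutting 12 residues earlier strengthens inhibition by human WNT11 yet weakens it for frog Wnt11b, and a frameshifted tail can largely erase activity.

I therefore need a series. Beside the variant, I'll make one version with the tail deleted and another with it corrected to native residues, separating length from composition. I'll add clean stops after residues 271 and 283.

All will go dorsally into siblings at equal mRNA doses, alongside wild type and the frog inhibitor. Using an epitope common to the human proteins, I'll calculate band over loading control, relative to wild type.

Left, right, bilateral and absent pitx2c get separate columns. More absent staining suggests inhibition, which I'd follow with nodal1 staining and rescue. Mainly bilateral staining suggests an active ligand. Little protein and little effect would favor loss of function.

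The evidence on endpoints is narrow, and overexpression in frogs cannot alone establish what happens in the child.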